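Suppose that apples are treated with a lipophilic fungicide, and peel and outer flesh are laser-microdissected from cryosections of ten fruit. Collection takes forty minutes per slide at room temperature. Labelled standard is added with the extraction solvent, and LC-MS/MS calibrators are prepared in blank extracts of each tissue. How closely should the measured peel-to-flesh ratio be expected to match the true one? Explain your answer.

Model answer: The reference compound and the residue have different histories, since only the residue has been lodged in the specimen throughout preparation. Calibration corrects for what the two undergo together. Anything lost outside that overlap is invisible, and materials of different composition may lose different proportions.

Here, waxy peel and watery flesh wait on a slide before meeting any standard. If peel retains more residue during extraction, the ratio will be too low, exaggerating movement into the fruit. If residue decays faster in flesh, the ratio will be too high. Agreement among ten apples would demonstrate only precision.

A close match therefore cannot be assumed. In animal tissues, microdissection can under-measure a drug unevenly enough to reverse a ranking, probably for such reasons. Whether it does so in apples must be tested.

Peel and outer flesh should be separated by hand from the same fruit, at matching depths, and homogenized conventionally. Each tissue's recovery is its microdissected concentration divided by its homogenate concentration, summarized as a geometric mean with a confidence interval. If recoveries are equal, the raw ratio stands. Otherwise, it should be multiplied by flesh recovery over peel recovery, with both uncertainties propagated.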